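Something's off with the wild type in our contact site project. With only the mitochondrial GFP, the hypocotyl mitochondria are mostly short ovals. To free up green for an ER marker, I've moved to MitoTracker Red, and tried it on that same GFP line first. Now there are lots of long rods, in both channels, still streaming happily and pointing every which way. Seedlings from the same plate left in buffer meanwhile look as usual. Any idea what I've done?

Most likely the dye itself is changing their shape. MitoTracker Red can make Arabidopsis mitochondria more elongated than they are with a fluorescent protein alone, so take the short ovals in your unstained GFP line as the baseline. The cause is uncertain, but altered membrane potential or nonspecific binding may contribute. The rods appear in GFP too, so this is more than uneven labelling, and your buffer seedlings clear the line and the plate. Try 25 to 50 nM for 10 to 15 minutes, wash twice and image promptly, though even a low dose needs checking.

Next comes any difference in handling. Low oxygen can elongate plant mitochondria, so a closed staining tube or a longer wait under the coverslip could do it. Stain in a shallow open dish, mount with a spacer and image within ten minutes. DMSO is the other candidate, particularly with a dilute stock, so keep it at or below 0.1%.

You can separate these in an afternoon. Take about five GFP seedlings each for plain buffer, DMSO alone, your current stain and a fivefold to tenfold dilution, keeping vessels, volumes, rinses, darkness and timing identical. Score them blind in the GFP channel, in the same hypocotyl region, before using the red laser. Rods only with dye implicate the dye, rods with DMSO alone implicate the solvent, and rods in every group implicate handling. If they appear only after red imaging, lower the laser power. Average the seedlings' median lengths in each group and calculate the percentage bias as 100 × (stained / mock − 1), with DMSO alone as the mock. Accept a protocol only when the confidence interval across seedlings excludes a change large enough to affect your conclusions.

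For contact sites, I would move to a genetic pair anyway. The simplest is to keep your mitochondrial GFP and add an ER marker such as mCherry-HDEL. If the ER must be green, use matrix-targeted mCherry and check its morphology against your GFP line. TMRM at 20 to 50 nM is a reasonable stopgap, subject to the same check.

Hold off measuring contacts in the elongated samples, because longer mitochondria will overlap more ER even if tethering is unchanged.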